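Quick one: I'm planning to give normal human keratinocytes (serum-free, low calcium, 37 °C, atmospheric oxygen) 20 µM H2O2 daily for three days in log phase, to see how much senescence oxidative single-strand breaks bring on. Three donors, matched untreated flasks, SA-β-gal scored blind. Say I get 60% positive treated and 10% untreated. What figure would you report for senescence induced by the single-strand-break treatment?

My first question is whether peroxide would also make enough double-strand breaks to confuse the attribution. It damages DNA mainly through scattered radical hits, giving oxidised bases and single-strand breaks, with roughly one direct double-strand break per several hundred to several thousand single ones. At 20 µM, with each dose soon consumed, I doubt that direct double-strand breaks would persist in half the cells, as they would need to here. Replication forks can convert some nicks in log phase, but that is a consequence of the single-strand damage and belongs in the treatment's effect.

Next I wonder how well the stain transfers. SA-β-gal is best established in fibroblasts, and it relies on cells staying attached and gaining lysosomal activity mainly because they have senesced. Keratinocytes can also enlarge and stop dividing through differentiation, especially when crowded. However, low calcium, no serum and subconfluent growth all restrain that, and senescent keratinocytes do stay attached and stain well. A 10% background would suggest that culture stress, including atmospheric oxygen, is modest, and the matched flasks account for it. Provided both arms are subconfluent at staining, I don't see either concern explaining a sixfold rise.

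I would report a treatment-induced increase of 50 percentage points in SA-β-gal-positive cells, from 10% to 60%, calculated within each donor and given with the spread across the three. If you want the share of otherwise negative cells that became positive, that is (60 − 10)/(100 − 10), or about 56%, but 50 points is the figure I would lead with.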